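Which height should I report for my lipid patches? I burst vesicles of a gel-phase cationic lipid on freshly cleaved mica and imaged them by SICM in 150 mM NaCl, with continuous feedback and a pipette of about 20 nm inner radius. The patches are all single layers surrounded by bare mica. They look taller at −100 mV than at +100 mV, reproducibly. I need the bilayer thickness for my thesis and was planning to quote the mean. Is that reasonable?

A SICM height contains the difference in pipette standoff between two surfaces, and standoff depends on their charge even in 150 mM salt. At bias V,

h(V) = t + d(σ_lipid, V) − d(σ_mica, V),

where t is thickness, d is standoff and σ is effective charge density. Standoff peaks near zero charge and falls for either sign. Reversing the bias roughly mirrors the curve, so your mean can still be wrong by nanometres.

The simplest solutions are AFM at about 100 pN, or preparing stacks and measuring from one bilayer to the next, where standoffs cancel. Otherwise, do the following.

1. Scan one area at +100 and −100 mV with a 99% setpoint, waiting 2–5 minutes after switching.
2. Level, align and subtract the images. The separation of the histogram peaks gives Δh = h(−100) − h(+100).
3. Calculate σ_lipid − σ_mica ≈ 5.8 Δh, in mC/m² with Δh in nm. This factor suits your salt at these settings, for inner radii of 10–50 nm.
4. Simulate axisymmetric Poisson–Nernst–Planck approach curves across ±50 mC/m² to obtain d(σ, V), meshing finer than the Debye length near surfaces. Use your own radii and cone angle, because standoff scales with radius. A typical wall charge is −25 mC/m².
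5. Record repeated approach curves on bare mica at both biases in quick succession. Match their standoff difference to the simulation to find σ_mica, then add the contrast from step 3 to find σ_lipid.
6. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V), and report both raw heights beside it.

Treat t as an estimate, with an uncertainty of around a nanometre at best. The model has only been checked on a few lipids, by deriving charge from known thickness. Agreement between your corrected polarities is largely built in, so verify against AFM or a stacked step.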